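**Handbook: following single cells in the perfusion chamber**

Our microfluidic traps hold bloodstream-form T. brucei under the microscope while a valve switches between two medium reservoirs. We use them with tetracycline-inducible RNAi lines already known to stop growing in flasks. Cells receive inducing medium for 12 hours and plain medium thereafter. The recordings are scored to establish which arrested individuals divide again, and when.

1. Find the smallest fully arresting doxycycline dose in the chamber itself. Bracket 300 pg/ml, from 30 to 3,000 pg/ml, because this starting value is provisional and may not transfer from flasks.
2. Compare repeated runs with routine induction in a separate device. Residue from 1 µg/ml tetracycline could maintain RNAi after the valve switches.
3. Resist substituting tetracycline for its weaker binding. It takes around 2 ng/ml and may behave less consistently.
4. Pulse at your minimum, then flush thoroughly. Keeping doxycycline this low is what makes its removal practical.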